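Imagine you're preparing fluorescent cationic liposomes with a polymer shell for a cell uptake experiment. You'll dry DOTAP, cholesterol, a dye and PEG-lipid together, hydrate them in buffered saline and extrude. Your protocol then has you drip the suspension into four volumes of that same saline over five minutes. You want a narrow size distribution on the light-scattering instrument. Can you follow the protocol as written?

Some of you heard "cationic," "polymer" and "drip" and wanted to speed things up. There is a place for that instinct. When positive liposomes acquire their coat by entering a solution of a negative polymer, such as Eudragit S100, quick addition makes them smaller and more uniform. There you would use about 250 microliters per second, with hard stirring and polymer in excess, and you wouldn't be reassured by two slow speeds agreeing.

But ask yourselves when these particular liposomes get their shell. The PEG-lipid is dried down with the other lipids, so it is there as soon as the vesicles form. And what is waiting in the beaker? It is just the saline they're already suspended in. Nothing coats them on arrival, and their charge doesn't flip. The drop that falls in the fifth minute is simply diluted, like the first one.

So you have no reason to hurry this step. Drip the suspension in over five minutes, take your usual size reading and go on to the cells.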